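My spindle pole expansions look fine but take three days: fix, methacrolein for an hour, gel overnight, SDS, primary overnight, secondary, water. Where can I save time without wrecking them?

The two overnight steps are your best savings, and shortening both should get you to one long day or a comfortable day and a half.

1. Gel for two hours at 37 °C. Thin acrylamide gels are generally ready by then, although DMAA recipes can need longer. Keep air out, omit any 4-hydroxy-TEMPO for monolayers, and check that a blank gel sets and expands normally.

2. Incubate the primary for three hours at 37 °C with shaking, then the secondary for two. Small, thin pieces kept in PBS stain fastest.

3. For cultured cells, cut the separate methacrolein step to 7 to 10 minutes at 0.1% and 37 °C, then wash promptly in PBS. An hour can leave centrioles less expanded than the gel even when they look fine, so yours may come out larger. Corrected widths should be around 200 nm.

4. Expand in a large dish, changing the water every 15 to 20 minutes until the diameter stops increasing.

Leave the SDS step and subsequent washes alone. Spindle poles are dense enough to need full denaturation, and residual SDS spoils staining.

Try the antibody shortcut first on half of a normal gel, then test faster gelation and shorter anchoring, comparing brightness, expansion factor and pole dimensions with your usual result. If staining weakens, keep the overnight primary. You can still fix, gel and denature on day one and image on day two.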